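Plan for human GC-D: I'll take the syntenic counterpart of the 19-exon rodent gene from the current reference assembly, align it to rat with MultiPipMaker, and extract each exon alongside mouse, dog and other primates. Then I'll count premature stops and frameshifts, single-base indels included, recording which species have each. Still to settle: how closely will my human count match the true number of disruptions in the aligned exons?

Let's start with what we are actually counting: places where the assembled human sequence, aligned to rat, breaks the reading frame. A real mutation gives that signal, but so could an assembly error or a misplaced alignment gap.

Suppose the human gene were perfectly intact. What would we see? The finished reference has roughly one error per 10,000 to 100,000 bases, or fewer, and we are examining a little over 3,000 coding bases. That gives roughly 0.03 to 0.3 errors at the pessimistic end, only some of which would disrupt the frame. We would most likely count zero, and occasionally one. Manufacturing several lesions across different exons would take an error rate far above that of finished sequence. Any lesion shared with another primate is firmer still, because independent assemblies are very unlikely to make the same mistake. Isolated indels in draft primate genomes deserve more caution, but they don't enter our human count.

Now we turn to the alignment. MultiPipMaker aligns nucleotides without regard to codons, so it can split one in-frame gap into two apparent frameshifts or blur an exon edge. Synteny protects us against picking a paralogue, and mouse and dog help fix the frame and boundaries, so this should affect only an occasional call that we can inspect by eye. We should also score stops in the ancestral frame, so that one frameshift doesn't get counted again through every stop downstream. Exons that are missing altogether belong in a separate tally.

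So we should expect our human count to match the true number in the aligned exons closely, probably exactly or within one or two ambiguous calls. Multiple stops and frameshifts, single-base indels included, can be read as real evidence that human GC-D is a pseudogene, and the plan can go ahead.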